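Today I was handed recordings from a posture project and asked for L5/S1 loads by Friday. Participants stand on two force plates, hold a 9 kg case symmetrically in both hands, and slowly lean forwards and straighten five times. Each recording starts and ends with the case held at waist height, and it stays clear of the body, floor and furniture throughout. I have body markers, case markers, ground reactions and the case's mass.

My first question is whether mass and acceleration are enough to give me the hand forces. That goes wrong when a surface shares the weight during pickup or placement. The model then loads the hands fully while they carry only part, so spinal peaks in the first and last quarters of handling can be up to about 25% high and displaced towards the transfers. In that situation I would check them against instrumented handles or the maximum pelvis residual, since an average could hide the trouble.

Here, though, the case is already in the hands when recording starts, and it touches nothing else. There is no transfer anywhere in my data. The usual calculation fits, and I'll use it.

1. I'll filter the case markers and differentiate the position of its centre twice to obtain acceleration a.
2. I'll apply F = −(m/2)(a − g) to each hand, with m = 9 kg and g the gravity vector. When the case is still, that should give about 44 N downwards per hand, which checks my signs.
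3. I'll leave the case's mass out of the body model, since those forces already account for it.
4. I'll run inverse dynamics with the measured ground reactions, then estimate muscle forces and L5/S1 loads as usual.
5. As routine quality control, I'll confirm that the vertical pelvis residual, the model's artificial balancing force, has a peak and root-mean-square below 5% of the matching net external force values. Evidence on these hand-force estimates is limited and varies between labs, so this also checks them in our setup.
6. I'll extract the peak and its timing from every lean, including the first and last. Being near the edge of a recording doesn't make a peak suspect.

My report will state that the loads describe leaning with a case already held. I don't need new recordings, so I can start this afternoon.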